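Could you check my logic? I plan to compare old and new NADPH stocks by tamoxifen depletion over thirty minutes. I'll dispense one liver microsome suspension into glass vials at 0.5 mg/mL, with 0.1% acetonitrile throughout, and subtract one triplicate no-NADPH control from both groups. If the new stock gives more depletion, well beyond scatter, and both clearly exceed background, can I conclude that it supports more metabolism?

Solvent inhibition is the usual worry, but your acetonitrile is low and identical throughout.

What catches my eye is a single blank serving two measurements of disappearance. Such figures swell when something else removes material and the blank doesn't copy it, as when sludge tests count carbon as biodegraded that has probably just stuck to surfaces. With tamoxifen, non-metabolic loss can differ so much between microsome preparations that a borrowed control creates the whole apparent turnover.

That requires different preparations, though, and all your vials come from one suspension. Your control already belongs to both groups.

So yes, that result would mean the new stock supports more metabolism under these conditions. Keep the shared triplicate. For each stock, subtract the parent remaining with NADPH from that in the control, divide by starting parent, and report the two percentages with their scatter.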